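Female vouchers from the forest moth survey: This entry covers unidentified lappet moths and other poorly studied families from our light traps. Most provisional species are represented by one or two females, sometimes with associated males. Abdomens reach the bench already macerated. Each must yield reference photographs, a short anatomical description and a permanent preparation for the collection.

The customary sequence is to clean, extend and photograph, but it can discard evidence unrecorded. Female mimallonids can carry loose setae, apparently from males, in terminal pouches, and extension may force most out. Support is sparse and other families may differ, so use these steps as a check.

1. Photograph any loose genital setae on an associated male, using separate dishes and tools so that none reach the female.
2. Inspect and photograph the submerged female dorsally and ventrally while she is retracted, before brushing, squeezing or flushing. This matters most, because the original state cannot be restored.
3. Log the position and fullness of any pouches, since handling may alter the sides unequally.
4. Extend slowly and bottle each side's discharge separately, because apparent dirt may be transferred setae.
5. Photograph the same aspects again to expose the anatomy and detect losses.
6. Compare recovered setae with those of both sexes, since they could be her own.
7. Clean, stain, take final images and store everything in glycerol for later study. If no pouches or contents appeared, routine finishing is sufficient.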